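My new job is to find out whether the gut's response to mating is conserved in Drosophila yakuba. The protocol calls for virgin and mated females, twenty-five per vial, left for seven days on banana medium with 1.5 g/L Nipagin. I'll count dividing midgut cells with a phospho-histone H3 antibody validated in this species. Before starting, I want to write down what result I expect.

With a new species the natural doubt is whether the antibody works, but this one is validated.

I keep coming back to those seven days in one vial. Animals change what they live on, and my two groups will change it differently. Given time, an untreated group can end up in a harsher environment than the treated one. If the measurement also responds to harshness, the comparison no longer isolates the treatment.

By midweek, larvae will be ploughing through the mated females' food while the virgins' food lies still. That is probably why virgin melanogaster vials can acquire a microbial slime, which pushes up stem cell division. I don't know whether yakuba on banana medium will do the same. My prediction therefore has two branches. If the response is conserved and the food stays clean, mated females should have more mitoses. If the virgin food turns slimy, I could see a small gap, none or a reversed one, and mistake that for an evolutionary loss.

To learn which branch I'm on, I'll first put some virgins through the protocol and check every day for a glossy, tacky layer. If one appears, both groups will get 3 g/L Nipagin with matched solvent, plus new vials at least every second day. I'm borrowing that dose from bench experience with another species, so I need to see clean surfaces, normal survival and normal laying before relying on it. I'll note the state of each vial at transfer and commit now to excluding slimy ones, with totals for each group. I won't write "not conserved" unless the virgins are quiet on clean food and the confidence interval rules out a meaningful rise.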